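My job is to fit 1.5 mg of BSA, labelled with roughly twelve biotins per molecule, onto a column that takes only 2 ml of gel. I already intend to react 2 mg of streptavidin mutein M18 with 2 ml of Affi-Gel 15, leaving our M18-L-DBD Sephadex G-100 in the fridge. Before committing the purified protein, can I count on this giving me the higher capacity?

Yes, for these materials and this albumin I can. M18 amine-coupled at 1 mg/ml takes up about twice as much per millilitre as Sephadex saturated with the oriented fusion, which carries too little ligand to keep up. Density times albumin bound per tetramer sets capacity, and the agarose wins on that product. My bed should hold up to about 2 mg, against about 1 mg with the fusion. I don't need the reason for the fusion's sparse loading settled to rely on this. I'll couple as planned and load 1.5 mg.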